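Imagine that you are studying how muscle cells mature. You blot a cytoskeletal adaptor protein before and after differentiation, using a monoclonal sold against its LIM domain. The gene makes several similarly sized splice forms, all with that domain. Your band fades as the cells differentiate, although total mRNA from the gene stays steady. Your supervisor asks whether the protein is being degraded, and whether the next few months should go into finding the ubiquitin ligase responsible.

That whole project assumes your band represents all of the protein. But suppose the immunogen included the LIM domain plus some of a variable tail. If the antibody binds that tail, a change in splicing could make the band fade while total protein stays constant.

So your first job is to obtain the immunogen's exact boundaries. Translate the transcripts, pool the names that encode identical proteins, and compare each protein with the immunogen along its full length. Expect complete matches to be visible. Leave partial matches open, and remember that two different tails can begin with the same stretch.

How do you settle the open cases? Express each with a tag, include empty vector, and probe one membrane in two colours with the monoclonal and an anti-tag antibody from a different species. Any isoform showing only the tag is invisible in your original experiment.

If there is such an isoform, repeat the time course with an antibody raised entirely within shared sequence. Should the band still fade, you have a loss of total protein, and measuring its turnover becomes worthwhile.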